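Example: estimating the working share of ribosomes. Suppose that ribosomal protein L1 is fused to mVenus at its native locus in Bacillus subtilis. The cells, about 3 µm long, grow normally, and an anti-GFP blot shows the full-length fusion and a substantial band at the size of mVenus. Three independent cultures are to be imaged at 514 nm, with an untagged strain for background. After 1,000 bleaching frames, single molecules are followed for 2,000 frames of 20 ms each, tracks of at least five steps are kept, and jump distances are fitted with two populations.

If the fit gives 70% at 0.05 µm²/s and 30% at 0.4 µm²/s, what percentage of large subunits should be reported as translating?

What does our camera actually record? It records any mVenus that stays still enough to form a spot in 20 ms, whether or not it is attached to L1. The blot therefore raises a fair question: if that small band exists in living cells, could it be our faster population?

Let's put in rough numbers. Free fluorescent protein diffuses at around 5–10 µm²/s in bacteria, so it moves about 0.6–0.9 µm per frame, nearly the cell's width. It smears into background and rarely survives five linked steps. At 0.4 µm²/s, a step is only about 0.18 µm. Free mVenus would have to be more than ten times slower than expected to fit, so it should mainly cost us contrast. Cleavage also leaves some ribosomes unlabelled, but there is no evident reason for that to favour either state.

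Next, could subunits be slow without translating? If translation were absent, we would expect most to move at a few tenths of a µm²/s, like our faster group. A value of 0.05 fits polysomes, and a large idle, immobile pool is unlikely in normally growing cells. Rifampicin, by depleting mRNA, should collapse the slow population and confirm the assignment. Slow molecules do stay in focus longer, but in such thin cells that should bias the share only modestly.

We should report about 70% of large subunits as translating, inferred from their mobility, with about 30% as mostly free subunits. We should make no correction for the free mVenus band.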